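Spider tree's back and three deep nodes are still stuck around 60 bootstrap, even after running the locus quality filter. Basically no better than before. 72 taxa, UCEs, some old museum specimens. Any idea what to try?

My bet is short branches with conflicting gene histories, which quality filtering won't fix. Start by rerunning without the poorest museum samples and calculating IQ-TREE's concordance factors.

1. If support stays low and site concordance is near 33%, suspect a rapid radiation. Run weighted ASTRAL, relaxing occupancy to 50% to regain loci.
2. If support jumps, suspect fragmentary or contaminated museum sequences. Remove those under half the locus length, trim with Spruceup and check for wandering taxa with RogueNaRok.
3. If long-branched or GC-rich taxa group together, suspect model misfit. Spider UCEs are largely exonic, so try codon-position partitions or amino acids.

If nothing shifts, compare the alternative resolutions with an AU test and report indistinguishable ones as unresolved. Published transcriptomes that break up neighbouring long branches would be your cheapest new data.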